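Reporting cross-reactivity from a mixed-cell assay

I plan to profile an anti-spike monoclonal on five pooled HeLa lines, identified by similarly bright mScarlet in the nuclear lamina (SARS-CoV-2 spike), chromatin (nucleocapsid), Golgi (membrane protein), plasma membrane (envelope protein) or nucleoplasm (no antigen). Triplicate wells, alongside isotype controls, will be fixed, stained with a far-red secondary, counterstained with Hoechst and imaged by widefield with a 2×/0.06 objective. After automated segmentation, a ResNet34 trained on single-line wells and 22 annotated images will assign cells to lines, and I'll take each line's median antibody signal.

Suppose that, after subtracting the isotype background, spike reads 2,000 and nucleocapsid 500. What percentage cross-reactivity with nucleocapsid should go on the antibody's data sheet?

Dividing 500 by 2,000 gives 25%, but we first need to know that the cells called nucleocapsid really belong to that line. All five markers share a colour and brightness, so identity rests on pattern. At NA 0.06 and roughly 600 nm emission, we resolve about 6 µm, and a HeLa nucleus is only about 10–15 µm across. Lamina, chromatin and nucleoplasm will all blur into similar blobs, and further training cannot restore that detail.

Could our median protect us? It would tolerate a few mistakes, but here we expect extensive mixing among precisely the spike, nucleocapsid and antigen-free lines. Spike cells would raise the nucleocapsid value, while negative cells would lower the spike value. Blur from bright neighbours adds further signal, and isotype subtraction corrects neither effect. A perfectly specific antibody could plausibly give these numbers.

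So we should put no percentage on the data sheet from this run. We can reimage at about 20× with NA 0.5 or higher, retrain, and check the confusion matrix on held-out single-line wells. More directly, we can stain each line in separate wells and compare nucleocapsid with antigen-free cells. Most likely they will match, and we would report no detectable nucleocapsid binding at the concentration tested.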